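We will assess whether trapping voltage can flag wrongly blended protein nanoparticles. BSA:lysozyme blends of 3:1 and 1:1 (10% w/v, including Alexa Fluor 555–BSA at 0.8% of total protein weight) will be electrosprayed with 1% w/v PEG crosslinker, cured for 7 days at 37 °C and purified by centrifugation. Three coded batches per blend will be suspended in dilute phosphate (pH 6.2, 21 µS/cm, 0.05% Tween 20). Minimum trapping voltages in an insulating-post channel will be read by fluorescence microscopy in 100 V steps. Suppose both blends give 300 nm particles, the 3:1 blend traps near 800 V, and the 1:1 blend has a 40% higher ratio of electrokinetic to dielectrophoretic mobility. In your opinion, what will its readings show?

Trapping occurs when dielectrophoresis balances electrokinetic drift. Drift scales with voltage and dielectrophoresis with its square, so in the same channel and buffer, the threshold is proportional to your mobility ratio. That gives 800 × 1.4, or about 1,120 V.

I considered whether the charged Alexa dye could shift the blends differently. It labels about 1.1% of the BSA in one and 1.6% in the other, but its loading per total protein is identical. To matter, it would have to rival the effect of doubling lysozyme from a quarter to half of the protein, which is implausible. Any contribution is also already included in your stated ratio.

Joule heating would not cancel exactly, because it nearly doubles at the higher voltage. At 21 µS/cm, however, it should be far too small to erase a gap of roughly 300 V.

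I expect the 1:1 batches to trap near 1,100 V, recorded as 1,100 or 1,200 V with your steps. If the 3:1 threshold actually lies just above 700 V, they could read 1,000 V. They should still pass the posts at 800 V and trap about three steps higher, enough to flag this blending error.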